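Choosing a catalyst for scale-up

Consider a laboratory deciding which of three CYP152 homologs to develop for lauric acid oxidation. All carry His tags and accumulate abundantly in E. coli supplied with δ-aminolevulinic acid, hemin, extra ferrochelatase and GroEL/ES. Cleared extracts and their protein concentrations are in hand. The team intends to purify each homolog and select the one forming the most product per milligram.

Such a ranking confounds catalysis with cofactor content, because even supplemented cells may leave about half of a CYP152 without heme. Before chromatography, incubate each extract for 16 hours with hemin at 2% of its total protein mass, then centrifuge, purify and desalt. Soluble apoprotein binds the added cofactor, typically bringing occupancy near 75% and holoenzyme recovery up about 1.5-fold. Loading remains incomplete, so measure heme and compare turnover per heme as well. Because support comes from few homologs, confirm the benefit by assaying untreated portions for occupancy and total activity.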